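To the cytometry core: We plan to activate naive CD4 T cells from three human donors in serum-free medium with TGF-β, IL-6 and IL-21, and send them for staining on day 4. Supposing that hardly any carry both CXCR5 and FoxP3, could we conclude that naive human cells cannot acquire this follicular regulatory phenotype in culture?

Reply: Your mixture combines separate cues for two properties. Each cue acts on the whole cell, so one may cancel what another achieves, making compatible properties look mutually exclusive.

In naive mouse cells, IL-6 plus IL-21 almost eliminates FoxP3, although Tregs from immunised mice withstand the pair. I suspect a similar loss in your cultures, in which case you would blame the species for a fault in the recipe.

Mouse cells reach roughly 40% or more double-positives in a single 3.5-day culture with TGF-β from activation, IFN-γ and IL-4 blocked, and IL-2 neither added nor neutralised. That may not transfer to humans, so test it. Run those conditions for each donor, with and without IL-6 plus IL-21, and include a no-TGF-β control, since activation alone can induce human FoxP3. If the pair is responsible, omitting it should raise the double-positive fraction.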